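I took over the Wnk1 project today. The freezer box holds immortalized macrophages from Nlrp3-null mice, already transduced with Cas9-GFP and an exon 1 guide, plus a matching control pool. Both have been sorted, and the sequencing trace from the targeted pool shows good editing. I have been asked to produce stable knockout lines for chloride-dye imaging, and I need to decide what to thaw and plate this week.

Whether a Wnk1-null macrophage grows into a clone seems to depend on whether it can activate the NLRP3 inflammasome. In immortalized cells that can, poorly corrected ion loss probably ends in pyroptosis, leaving wild types and heterozygotes to be picked. Mine came from Nlrp3-null mice, so that concern does not apply. I can thaw these pools and clone them as they are.

I will seed enough single cells to get about 35 targeted colonies, with control clones alongside. A rough yield of one in five would give me seven nulls, though I will trust my own count over that loose estimate. Each candidate needs sequencing of both alleles and a blot. Since WNK1 is so big, I should order gradient gels and reserve cold-room space for overnight transfer.

The imaging does not require IL-1β release, and WNK1 still influences chloride loss without NLRP3. I see no reason to request floxed mice or remove another gene. I will thaw both vials tomorrow.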